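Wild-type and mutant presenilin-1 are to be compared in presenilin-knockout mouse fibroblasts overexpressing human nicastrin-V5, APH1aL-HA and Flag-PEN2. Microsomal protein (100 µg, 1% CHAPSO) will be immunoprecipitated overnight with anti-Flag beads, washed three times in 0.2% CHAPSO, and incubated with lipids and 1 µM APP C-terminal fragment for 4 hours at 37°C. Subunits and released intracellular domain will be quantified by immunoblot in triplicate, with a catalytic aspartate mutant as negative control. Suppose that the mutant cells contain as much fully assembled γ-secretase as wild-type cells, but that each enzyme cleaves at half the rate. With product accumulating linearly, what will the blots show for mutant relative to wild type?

The enzyme is captured through Flag-PEN2, which raises the question of whether the beads select an unrepresentative set of complexes. To distort the comparison, the tag would have to recover different amounts or kinds of active enzyme from the two cell lines. PEN2 is part of every mature γ-secretase complex, both lines carry the same tagged subunits, and assembly is stated to be equal. Any complexes missed because they contain endogenous PEN2 should be missed similarly in both, while free Flag-PEN2 adds no activity. CHAPSO also preserves the assembled enzyme. The choice of tag should therefore leave the ratio intact.

The blots will show similar amounts of presenilin-1 fragments, mature nicastrin, APH1aL and PEN2 in the mutant and wild-type precipitates. Because product accumulates linearly, equal amounts of enzyme working at half the rate will give an intracellular domain band about 50% as intense as wild type after four hours. The catalytic aspartate mutant should give essentially no product. Normalised to recovered complex, the mutant's activity will be about half that of wild type.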